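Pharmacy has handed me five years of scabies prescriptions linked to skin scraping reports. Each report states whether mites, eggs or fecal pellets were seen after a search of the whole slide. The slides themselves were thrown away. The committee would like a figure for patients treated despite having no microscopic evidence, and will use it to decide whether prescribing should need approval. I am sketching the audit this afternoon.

Can these reports support the words "no microscopic evidence"? They answer only three questions. A slide bearing a leg cut off by the blade, or a shell left after hatching, could get three noes however thoroughly it was searched. I would then count a supported prescription as unsupported.

I'll find out from the bench staff whether such remnants always went down as mites or eggs. If so, I can proceed. If not, with nothing left to reread, I'll divide treated patients with a recorded finding by treated patients scraped, and present that as a lower bound on microscopically confirmable scabies. I'll label the rest "no mites, eggs or pellets recorded; fragments not recorded separately".

As many as a third of positives could be hidden, which might sway the committee. The evidence for that size is thin, though, so I won't scale our count up.

To get a local figure, I'll propose picture-based training and separate report lines for mite pieces (mouthparts, body portions, legs) and shell pieces (split shells, halves, slivers, scraps). We can then compare positivity with and without them. Even a wholly negative slide won't prove that treatment was unnecessary.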